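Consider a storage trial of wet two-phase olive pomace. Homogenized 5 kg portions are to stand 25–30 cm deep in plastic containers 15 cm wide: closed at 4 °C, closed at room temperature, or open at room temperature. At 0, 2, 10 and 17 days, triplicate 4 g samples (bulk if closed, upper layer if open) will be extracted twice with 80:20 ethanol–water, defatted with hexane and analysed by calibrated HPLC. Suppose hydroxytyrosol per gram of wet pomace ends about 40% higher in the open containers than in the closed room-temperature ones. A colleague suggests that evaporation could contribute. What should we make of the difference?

I first ask what reporting per gram of wet material assumes. It suits a uniform paste with constant water content, where 4 g always represents the same amount of starting pomace. The closed containers approximately meet that condition, but an exposed upper layer may not. Extraction and HPLC can be perfectly accurate while the meaning of that gram changes.

How much drying would be needed? A 40% rise requires a loss of about 29% of the sampled layer's mass, taking a typical moisture content of roughly 65% down to 51%. Each container has about 180 cm² of surface, so the top 2 cm holds around 350 g and needs to lose only 100 g. At a rough indoor evaporation rate of 0.5–2 mm a day, 17 days removes 150–600 g. That is modest against 5 kg, but ample for the layer being sampled. Water wicking up from below would limit the drying, but it would also bring dissolved hydroxytyrosol and leave it near the surface.

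Could there be real extra formation? Hydrolysis of oleuropein derivatives and glucosides releases hydroxytyrosol during storage, and surface microbes might accelerate it. However, hydrolysis also proceeds in closed containers, while air promotes oxidative loss. Comparing a surface sample with a bulk sample cannot separate these effects.

I would take the colleague's suggestion seriously: evaporation could explain the entire 40% and is probably a major contributor, so the result does not show that open storage produces more hydroxytyrosol. I would measure moisture in every sample and report on a dry basis. Because that does not correct for upward solute transport, I would also weigh the containers and homogenize whole ones at each time point, comparing total hydroxytyrosol per initial kilogram. Only an excess that survives that comparison would indicate greater net formation.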